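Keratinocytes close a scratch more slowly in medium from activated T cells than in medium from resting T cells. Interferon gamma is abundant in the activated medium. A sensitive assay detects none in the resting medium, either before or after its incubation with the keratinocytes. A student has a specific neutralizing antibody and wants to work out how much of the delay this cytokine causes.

Use one saturating antibody dose, with matched isotype wells, in both media. To see why, write closure as f(x), where x is free cytokine. Control medium supplies c, activation raises this to t, and saturation brings it near zero. Blockade therefore recovers f(0) − f(t), whereas the delay caused by the rise is f(c) − f(t). The difference, f(c) − f(0), can hide a rescue when cells need the baseline supply to migrate. Here c is effectively zero, so the difference vanishes. The closure gained over isotype in activated medium estimates the cytokine's contribution.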